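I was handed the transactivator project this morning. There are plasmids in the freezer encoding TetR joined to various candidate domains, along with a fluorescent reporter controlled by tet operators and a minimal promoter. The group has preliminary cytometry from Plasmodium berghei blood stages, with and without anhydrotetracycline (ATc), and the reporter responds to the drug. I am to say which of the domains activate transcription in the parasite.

What would I see if a domain did nothing? TetR would still bind the operators, and in this parasite bare TetR can turn on a reporter. ATc would dislodge it and the fluorescence would fall. So a useless domain could produce the very response we have, every time I repeated it. Until I know what TetR does alone, I can only write that expression is ATc-repressible and the domains' contributions are undetermined.

My first job is therefore a TetR-only line. It must share its locus, promoters and reporter with the fusions, and all of them must be single-copy integrants, or I could mistake extra episomes for extra activity. Could I use a scrambled domain instead? No, that asks whether residue order matters, and the scramble might be active. Data from Toxoplasma would not settle it either, because activity need not carry over.

I also need wild type for autofluorescence, an operator-free fusion line to see whether the signal depends on the operators, and a constitutive reporter to show what bright looks like. I will blot for TetR, since a poorly expressed control would flatter every candidate.

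Then I will run each line with and without ATc, gating on DNA content so that I always compare schizonts. The number I want comes from the drug-free means: (fusion − wild type) / (TetR-only − wild type). The baseline is unexplained and known from just one reporter design, so ours may be almost zero. In that case the ratio becomes unstable, and I will report fusion minus TetR-only.

I am fixing my decision rule now. A domain is active if its fusion is significantly above TetR-only over independent experiments. If the two are comparable, I will record no detectable contribution. The drop with ATc goes in a separate table, because it tells me how well each line switches off.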